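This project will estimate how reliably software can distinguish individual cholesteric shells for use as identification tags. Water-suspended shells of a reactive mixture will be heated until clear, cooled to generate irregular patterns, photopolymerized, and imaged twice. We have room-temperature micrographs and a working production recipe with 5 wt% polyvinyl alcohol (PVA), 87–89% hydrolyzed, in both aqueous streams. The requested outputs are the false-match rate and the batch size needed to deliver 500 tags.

Both outputs depend chiefly on getting intact shells through cooling. With the present stabilizer, shells may tolerate heating and then break within seconds of regaining cholesteric order, before they can be cured. We will therefore settle the formulation first.

1. We will measure the clearing onset, Tc, of the complete mixture, including its reactive components, and confirm that the program takes it fully isotropic.

2. We will replace the PVA in both streams with 5 wt% of a 99+% hydrolyzed grade (85–124 kg/mol), dissolved at about 90–95 °C and cooled before use. It keeps anchoring tangential up to clearing. A 98% grade (13–23 kg/mol) is an alternative, although it permits a few focal conic domains on the thin side. Merely lengthening the chains of the original grade would not help.

3. We will count a small sample and run the entire thermal program, approaching Tc at about 0.3 K/min. Recording will begin before cooling, since rupture is easily missed.

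4. We will inspect the recording made between crossed polarizers. Birefringence that rises evenly is associated with survival, whereas isolated bright islands warn of failure. If shells burst, we will verify the grade and raise hydrolysis where possible before changing the ramp.

5. We will recount after cooling and after curing. With yield y defined as intact cured shells divided by starting shells, production must exceed 500/y, with a margin for counting uncertainty.

6. We will calculate the false-match rate as the fraction of comparisons between different intact shells that the software accepts as matches. We expect slowly reorganizing fan textures. Any uniformly reflecting controls must be made and annealed separately, without ever being cleared.

The pilot is necessary because the survival evidence is qualitative and confined to one family of multicomponent, short-pitch mixtures. Other liquid crystals or 1 wt% PVA may suffer less rupture. Repeated cycling is unproven, so any second clearing will require fresh counts.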